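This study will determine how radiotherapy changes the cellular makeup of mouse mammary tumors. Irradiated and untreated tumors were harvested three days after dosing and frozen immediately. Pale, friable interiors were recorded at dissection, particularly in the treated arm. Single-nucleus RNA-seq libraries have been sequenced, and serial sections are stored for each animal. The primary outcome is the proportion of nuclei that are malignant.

Filtering will be permissive in both arms. Cell death within a tumor can raise mitochondrial fractions in nuclear profiles, so a conventional 5% threshold could preferentially remove treated malignant cells and distort the apparent response.

Blocks should have a RIN of at least 7. Following ambient RNA correction, doublet removal and library-specific count floors, mitochondrial exclusion will apply only where 100 × mitochondrial UMIs / total UMIs exceeds 50. Because this value has not been optimized, hypothetical losses at 5%, 10% and 20% will be reported per animal.

Data will be normalized by SCTransform with mitochondrial percentage regressed out. Any high-mitochondrial cluster will be annotated separately and subclustered for lineage, proliferation and inferred copy number.

Retention will depend on adequate counts, identifiable lineages and evidence of death in serial sections, assessed by cleaved caspase-3 staining, which nuclear isolation cannot influence. Unidentifiable low-complexity clusters will be removed. If the signal instead follows poor preparation, strict filtering will apply. The primary outcome will be presented both with and without high-mitochondrial nuclei.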